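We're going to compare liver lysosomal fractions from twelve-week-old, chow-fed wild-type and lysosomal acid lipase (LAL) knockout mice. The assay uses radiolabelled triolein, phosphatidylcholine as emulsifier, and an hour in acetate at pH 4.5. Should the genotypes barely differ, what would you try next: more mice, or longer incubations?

Look first at how little of the enzyme's environment your mixture reproduces. Two molecules may engage well only when a third contributes contacts. Certain small antibody fragments touch both a receptor and its bound drug, and pass for nonbinders on drug-free cells.

Your absent third party is negatively charged phospholipid. LAL needs it and other acid lipases don't, so you would understate the wild-type advantage.

On phosphatidylcholine alone, which is best kept for those other enzymes, knockouts can reach about 100% of wild-type activity. More mice won't cure that, so change the emulsion. Sonicate 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally including 17 µM bis(monoacylglycero)phosphate. Try both emulsions on the same fractions, and count as LAL whatever 20 µM Lalistat 2 inhibits.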